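How can an assay miss something that is in the tube? Proteins with a lipid anchor normally move into a detergent layer, but aggregated ones partly remain in the water, probably with their lipid buried. Unfolding them first sends nearly all into the detergent.

The blood protein ApoE offers another example. One antibody gives weak blot signals when ApoE bears sialic acid, possibly because this sugar covers its target, and removing the sugar improves detection. Each assay needs one feature to be exposed, and undercounts wherever it is not.

**Exercise**

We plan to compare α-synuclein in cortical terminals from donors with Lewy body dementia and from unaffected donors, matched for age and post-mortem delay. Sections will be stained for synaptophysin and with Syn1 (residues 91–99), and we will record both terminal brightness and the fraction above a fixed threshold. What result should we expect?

**Solution**

The feature that must be exposed is Syn1's epitope, at the edge of the fibril core. The patients' tissue contains aggregated protein, making it the counterpart of the clumped or sugared sample. Suspect a reading that is too low, and hence an exaggerated claim of synaptic depletion. The evidence comes from mice, so the size of any error here is unknown.

Both earlier problems yield to pretreatment, but for intact terminals the practical check is a second site. Since aggregation may hide residues 91–99 and mimic loss, stain adjacent sections from each donor with a C-terminal antibody (130–140). Segment on synaptophysin, average per donor, and compare brightness first, because positive fractions may diverge widely. Real depletion should lower both signals. Loss with just one remains unconfirmed, since Syn1's site may be masked and the C-terminus can be truncated.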